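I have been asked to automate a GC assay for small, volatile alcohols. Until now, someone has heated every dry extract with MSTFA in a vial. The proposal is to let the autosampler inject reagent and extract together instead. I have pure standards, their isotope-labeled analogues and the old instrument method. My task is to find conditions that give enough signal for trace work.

A peak from co-injection records only the alcohol that both reacted in the inlet and reached the column. The old method's hot inlet merely had to vaporize finished derivatives. Mine must also hold MSTFA, which boils near 130 °C and probably escapes a 200–250 °C liner too quickly.

So I will begin at 100 °C, which suits chloropropanols. I cannot just keep cooling, because reaction and transfer would suffer. Experience elsewhere is mixed, and my alcohols may differ, so I will scan from 50 to 250 °C with about four injections per setting.

My benchmark will be standard and MSTFA, mixed one to one and kept sealed at 70 °C for an hour. Apparent yield is my co-injection area over that benchmark's area, adjusted for amount injected. I will choose on the weakest analyte's yield and scatter, ignoring labeled ratios because they cancel the loss.

I should not be surprised by less than half. A programmable inlet may do considerably better with a 60 °C start, 2 °C/s to 250 °C and two minutes splitless. Adding the labels before extraction and calibrating the same way should correct for the remaining shortfall.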